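Dear colleague,

Pipetting cells in fresh medium is meant to separate them for electrical recording. It suits the usual human line, but one engineered line responds with membrane blisters that stop the electrode sealing, probably because of an unintended mutation. Preparation is something cells react to, and a routine tolerated by one kind can upset another.

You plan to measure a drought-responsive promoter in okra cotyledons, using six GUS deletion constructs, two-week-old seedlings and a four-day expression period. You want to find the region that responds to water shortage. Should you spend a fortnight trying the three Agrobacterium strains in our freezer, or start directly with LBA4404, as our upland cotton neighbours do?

Spend the fortnight. Inoculation is your pipetting, and okra your unfamiliar line. I suspect infection could raise the promoter's baseline and conceal its drought response. You could also get too little expression and discard active fragments, though the analogy cannot say which strain would do that.

In upland cotton, LBA4404 gives about ten times the GUS of GV3101 and four times that of EHA105. However, it and Silwet L-77 increase wound transcription, making EHA105 with 0.01% Tween 20 the compromise for stress work. Nobody knows why the strains rank so, and LBA4404 barely works in some other species. Test all three with your full-length construct and 0.01% Tween 20, using at least three seedlings each. Measure GUS and an okra wound marker against untreated plants, then choose the least provocative strain that gives adequate signal.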